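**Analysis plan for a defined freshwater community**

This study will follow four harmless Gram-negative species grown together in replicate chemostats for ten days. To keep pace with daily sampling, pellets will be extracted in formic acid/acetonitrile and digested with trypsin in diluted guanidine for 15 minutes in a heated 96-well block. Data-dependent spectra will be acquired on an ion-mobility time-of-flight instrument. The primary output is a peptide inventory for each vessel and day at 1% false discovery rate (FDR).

The missed-cleavage limit will be chosen before batch processing. Short, heated digestion can leave predominantly long, partially cleaved products, and the conventional limit of two could lose half or more of the attainable identifications without any warning.

We will first plot neutral mass, M = z × (m/z − 1.0073), for all fragmented precursors and record the proportion exceeding 3,000 Da. Unassigned spectra will be included, because identified peptides reflect the search restrictions.

The initial configuration will permit five missed cleavages and approximately 6,000 Da, with length and charge settings spanning the observed precursors. Early, middle and late samples will each be searched at limits of two through five under otherwise identical conditions, including FDR. Higher limits will follow if counts have not leveled off. The smallest limit approaching the plateau will apply throughout the study. Added matches will be checked for extra uncut sites, separation from decoys and, in a subset, correct charge assignment.

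We anticipate two to three times the default peptide yield. That estimate has not been established for block heating or this instrument, so our own comparison will govern the choice.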